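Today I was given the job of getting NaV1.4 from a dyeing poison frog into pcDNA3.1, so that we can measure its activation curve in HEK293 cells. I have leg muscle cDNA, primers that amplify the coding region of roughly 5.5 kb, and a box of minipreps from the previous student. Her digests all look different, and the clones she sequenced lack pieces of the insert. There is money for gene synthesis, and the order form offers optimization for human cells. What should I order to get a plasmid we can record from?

I should not count on that optimization option. A sodium channel gene that rearranges in E. coli can go on rearranging after routine optimization, probably because software aimed at expression can keep or create repeats and cryptic bacterial promoters. What I need to order is DNA as unlike the frog's as practical, encoding exactly the same protein. We are not studying codon usage or RNA regulation, so I am free to do that.

First, I will sequence the PCR products from cDNA directly. Anything in that box has passed through bacteria and makes a poor reference.

Second, and most important, I will replace each codon with the synonym that differs from it at the most positions. Ties go to the choice least like any version that has already failed.

Third, I will remove any new repeats, promoter-like motifs, extreme GC content and runs of rare codons.

Fourth, I will score each design as identity = bases matching the native gene / coding length. There is no known safe value, so I will take the lowest practical one and check that its translation is unchanged.

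Fifth, I will order it with the supplier's automatic optimization switched off, or their software could undo my choices.

When it arrives, I will digest and fully sequence every preparation meant for transfection, and confirm that the plasmid is still intact after regrowth. Then I will record alongside mock-transfected cells. An intact frog channel may give only a fraction of the current of human NaV1.4, so small currents alone will not mean that the plasmid has broken.

The support for this approach is qualitative and limited to closely related frog genes in one vector, and the mechanism is unproven. My own regrowth check will tell me whether it has worked for this gene.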